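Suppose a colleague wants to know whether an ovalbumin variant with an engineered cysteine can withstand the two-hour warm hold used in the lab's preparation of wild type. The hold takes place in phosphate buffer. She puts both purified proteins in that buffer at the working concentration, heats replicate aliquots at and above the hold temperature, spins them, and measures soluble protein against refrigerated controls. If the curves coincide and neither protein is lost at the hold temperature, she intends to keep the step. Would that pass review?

It would, because her test reproduces the conditions she is asking about.

A reviewer might pause at the combination of a serpin family member, a new cysteine and matching curves. In yeast-expressed Arg378Cys C1-inhibitor, agreement with wild type in dilute buffer can conceal lower heat stability in 30% Ficoll. The cause is uncertain, and ovalbumin need not behave the same way. Even so, a paired test with and without Ficoll is sensible when a similar aggregation-prone protein is suspected of failing in cells or patients.

Her question concerns a handling step in phosphate buffer. She would be testing the right medium, concentration and duration, with higher temperatures to show how much margin there is. The refrigerated controls account for differences in starting material, and the replicates show how small a loss she could detect. Adding Ficoll would double the work to describe a solution that the protein never meets during the hold.

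She should record that the variant stays as soluble as wild type under those conditions and keep the step unchanged.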